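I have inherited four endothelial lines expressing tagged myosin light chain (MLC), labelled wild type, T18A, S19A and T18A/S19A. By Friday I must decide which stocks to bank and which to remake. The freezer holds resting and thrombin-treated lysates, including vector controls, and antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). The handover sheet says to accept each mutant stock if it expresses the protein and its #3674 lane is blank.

That rule could make me throw away a good S19A stock. Kinases can still reach T18 when S19 is missing, and #3674 detects the resulting singly phosphorylated mutant on a membrane. I need new acceptance criteria for the tagged protein after stimulation.

| Line | #3674 | pS19 |
|---|---|---|
| Wild type | Positive | Positive |
| T18A | Negative | Positive |
| S19A | Positive | Negative |
| T18A/S19A | Negative | Negative |

How will I tell correct S19A from wild-type contamination? Contamination should bring pS19 signal at the tagged size. I will also probe Phos-tag blots with all three antibodies, using the vector lane to exclude endogenous bands. True S19A should react at the one-phosphate position and have nothing at the two-phosphate position.

I won't set an intensity cutoff. The pattern rests on one antibody in porcine aortic cells, and weak T18 phosphorylation could leave little signal. Nor can staining or native-lysate validation settle this, since the antibody can appear strictly di-phospho-specific in both. I will bank the matching stocks and sequence any ambiguous ones before remaking them.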